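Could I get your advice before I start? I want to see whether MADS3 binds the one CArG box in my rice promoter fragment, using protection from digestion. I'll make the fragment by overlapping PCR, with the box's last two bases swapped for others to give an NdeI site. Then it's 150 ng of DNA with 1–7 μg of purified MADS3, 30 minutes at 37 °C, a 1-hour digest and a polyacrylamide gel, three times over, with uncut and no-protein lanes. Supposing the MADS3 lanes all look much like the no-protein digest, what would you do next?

I'd first check whether there is enough protein. Assuming a fragment of about 300 bp, 150 ng is roughly 0.75 pmol. Depending on its tag, 1–7 µg of MADS3 is roughly 20–250 pmol, giving micromolar concentrations in a typical 15–20 µl reaction. Even if only a tenth were active, the upper doses would comfortably exceed the DNA, so simple shortage seems unlikely.

Then I look at what is being offered to it. A CArG box is CC(A/T)6GG, and its last two bases are the conserved GG that one subunit of the MADS dimer recognizes. NdeI needs CATATG, which contains no GG, so swapping those bases damages one half of the recognition site. Such changes can plausibly weaken binding tenfold or more. Protein excess might compensate partly, but I can't count on it. The assay may have removed the very interaction it is meant to detect.

Timing compounds this. A weakened complex probably lasts seconds to minutes, whereas the digest runs for an hour and cutting is irreversible. If NdeI cuts free DNA with a half-time of about five minutes, even 70% occupancy would leave only about 8% intact after an hour. That could look much like the no-protein lane.

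So I wouldn't conclude that MADS3 fails to bind the promoter, and I wouldn't just add more protein. I'd next run a gel shift on the unmodified fragment beside the NdeI version, with a known MADS-binding CArG sequence to check protein activity and unlabelled native and mutant competitors to check specificity. A shift with only the native fragment would show that the engineering caused the negative result, while shifts with both would implicate the digest. Since you haven't started, I'd do this first. If you still want a protection assay, keep all ten bases of the box, use an adjacent restriction site and take short digestion time points.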